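Identical test conditions favour whichever candidate they happen to suit. The protease caspase-8 cuts the cell-death protein gasdermin E feebly in standard neutral buffer, but much better in mild acid, for unknown reasons. Ranking proteases in the standard buffer can sell it short.

Likewise, newborn mouse pituitary cells look unremarkable at forming organoids in medium developed for adults. A leaner recipe reveals a large advantage, possibly because they make some ingredients themselves. In both cases, the default masquerades as a weakness of the candidate.

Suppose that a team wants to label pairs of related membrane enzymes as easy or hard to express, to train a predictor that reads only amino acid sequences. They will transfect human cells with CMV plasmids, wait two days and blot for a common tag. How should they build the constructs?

Here the default would be the house plasmid. Any sequence that it suits badly would be labelled hard, teaching the predictor a quirk of the construct.

Holding the vector constant does not remove its influence, because it can suppress one coding sequence much more than a relative. Even a wide gap can close in another backbone, perhaps owing to the 5′ untranslated region, the stretch of message before the coding sequence. The team should put each pair into two vectors that differ there, preserving tags and start-codon context, and compare the pair's ratio between vectors. Where it shifts, the right label is "vector-dependent".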